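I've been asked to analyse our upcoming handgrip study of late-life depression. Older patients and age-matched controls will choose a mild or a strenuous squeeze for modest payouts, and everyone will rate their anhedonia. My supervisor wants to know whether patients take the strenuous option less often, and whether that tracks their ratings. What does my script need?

My instinct is to average by group and correlate, but an average won't tell me whether everyone shifted a little or a handful went strenuous on every trial. That handful matters. In certain grip samples it is about three times as common in depression, enough to make patients look keener when the payout is poor. Other labs' findings are mixed, so I need our own numbers.

The script should begin by listing people with 100% strenuous choices and totalling them by group. Then I'll run everything twice, keeping them and omitting them: the low-payout contrast, the high-payout contrast, the difference between those, and the anhedonia correlations. I want confidence intervals side by side.

What if patients fall below controls at high payout only on the second run? I'd be tempted to call that the real answer, but I could have produced it by trimming more of their top scorers. I'd write it up as tentative.

I'll build both runs in now. The full sample will stand alone, with the counts, only if these people are uncommon, balanced and barely affect the estimates.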